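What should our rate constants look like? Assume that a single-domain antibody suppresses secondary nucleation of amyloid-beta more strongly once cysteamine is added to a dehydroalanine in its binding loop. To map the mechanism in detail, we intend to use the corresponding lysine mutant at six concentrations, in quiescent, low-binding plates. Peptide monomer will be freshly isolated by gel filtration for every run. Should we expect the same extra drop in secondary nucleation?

Best answer: Most people would ask about stray seeds in the peptide, but fresh gel filtration takes care of those.

I would look at the switch between the material that has the effect and the material you'll measure. They reach similar structures by different paths, and a path can leave its own mark on a molecule. If that mark contributes to activity, careful measurements on the substitute describe the wrong thing.

Your adduct goes through an intermediate with no handedness at the alpha carbon and ends up as a mixture of D and L. The mutant is L throughout. An active D epimer is one possibility and a slight loop rearrangement is another, with neither demonstrated. Your fits could be excellent and still understate the adduct's inhibition, or assign it the wrong mechanism.

So don't count on the extra drop. Encoded lysine can fail to deliver a cysteamine adduct's improvement, and exposing it to the same reagents needn't rescue it. How widely this holds is unknown.

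Put four samples into your concentration series: parent, adduct, mutant, and mutant carried through the chemistry. Fit the unseeded curves for k₊kₙ and k₊k₂, the products of the elongation constant with the primary and secondary nucleation constants. Then use about 30% preformed seeds to isolate elongation. Let the mutant represent the adduct only if it slows the same steps at the same doses.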